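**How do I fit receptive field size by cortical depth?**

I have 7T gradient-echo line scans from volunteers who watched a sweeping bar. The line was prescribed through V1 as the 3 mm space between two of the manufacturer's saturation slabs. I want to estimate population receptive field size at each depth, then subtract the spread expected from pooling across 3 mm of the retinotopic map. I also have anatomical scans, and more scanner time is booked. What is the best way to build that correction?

**Best answer:** Build it from a measured cross-line profile. Soft slab edges can admit far more than 3 mm, inflating field sizes and mixing depths. Even reaching 7–9 mm takes overlap on some scanners, though +4 mm suffices on others.

Acquire phase-encoded images at your functional timing, with and without saturation, and weight the retinotopic map by the saturated profile.

For future sessions, reduce the gap from +3 or +4 mm, entering overlap only while centre signal remains adequate. Narrowing dims the line itself, so reaching about 4 mm calls for custom thin, sharp inner bands with thick outer bands.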